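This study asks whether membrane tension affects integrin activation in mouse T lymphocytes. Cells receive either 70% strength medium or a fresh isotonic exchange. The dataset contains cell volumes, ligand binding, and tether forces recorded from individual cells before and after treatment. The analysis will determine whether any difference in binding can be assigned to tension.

Swelling lymphocytes can draw surface from microvilli, so larger volumes may accompany unchanged tether forces. We will calculate the required area ratio as (V/V₀)^(2/3) and expect steady force wherever reserves comfortably suffice. That expectation comes from neutrophil-like cells, and evidence across labs is inconsistent, so the analyst must test it here.

We will compare within-cell force ratios between treatments, reporting a confidence interval against a prespecified smallest relevant change. Altered binding will be considered tension-related only if force measurably changes. Otherwise, shape and osmotic effects remain candidate explanations.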